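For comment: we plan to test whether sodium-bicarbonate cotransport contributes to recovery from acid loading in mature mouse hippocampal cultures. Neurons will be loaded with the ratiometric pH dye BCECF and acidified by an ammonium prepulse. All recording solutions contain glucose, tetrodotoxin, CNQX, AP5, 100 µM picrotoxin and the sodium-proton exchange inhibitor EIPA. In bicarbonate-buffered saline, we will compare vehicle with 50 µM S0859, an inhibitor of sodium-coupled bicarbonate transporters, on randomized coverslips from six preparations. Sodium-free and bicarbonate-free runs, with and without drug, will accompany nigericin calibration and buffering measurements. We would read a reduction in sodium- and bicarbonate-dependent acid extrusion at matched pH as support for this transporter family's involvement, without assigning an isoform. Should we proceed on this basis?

Once ammonium is washed out, ammonia leaves the neuron and protons stay behind, so the question is what else could remove them and look like your transporter. Sodium-proton exchange is the main candidate. EIPA may leave some of it running, but that remainder should persist without bicarbonate and will be measured in those runs.

Bicarbonate can also cross through GABA-A channels, and network activity can generate acid. A drug that changed firing could therefore change recovery indirectly. With tetrodotoxin, both glutamate antagonists and picrotoxin present throughout, that explanation has little left to work with.

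The drug itself deserves more thought. I know that S0859 also inhibits monocarboxylate transporters, and these glucose-fed cells can export lactate together with protons. Slower recovery with drug would thus be ambiguous on its own. However, lactate export requires neither sodium nor bicarbonate, and you test the drug in the absence of each. An effect on that route should show up there, whereas your claim rests on the component needing both ions. Metabolism may shift somewhat between buffers, but it would be a stretch for that to reproduce the whole pattern.

Next, the proton movement becomes a fluorescence ratio. Carbon dioxide and bicarbonate add buffering, so equal fluxes can give different slopes, and unequal acid loads engage transporters differently. Your calibration, buffering measurements and comparison at matched pH deal with both problems. Ratiometric recording also largely cancels differences in dye loading and gradual leakage.

Could astrocytes be responsible? They carry these transporters and can alter the pH around neurons, but perfused cultures leave limited scope for that, and you are claiming a contribution from the family without naming an isoform. Likewise, sodium-driven chloride-bicarbonate exchange belongs within the family you describe. Six preparations with randomized coverslips provide reasonable replication for a substantial effect.

None of these alternatives survives well enough to justify another experiment. I cannot say how large the drug effect will be, but I am confident that the reduction you specify would support your stated conclusion. Yes, proceed on this basis.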